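Leaf bleaching serves Arabidopsis researchers as a tracer of RNA movement: veins make a silencing RNA, and cells that receive it turn pale. Yet plants with faulty cell-to-cell channels can still bleach, probably because sap and a second class of channel carry the RNA anyway.

DNA synthesis in opened, non-replicating HIV particles is used to report their need for the stabiliser IP6. Gently opened particles manage without it, possibly because residual membrane steadies the core. The shared difficulty is that something can matter and still seem dispensable while an alternative remains.

Exercise.

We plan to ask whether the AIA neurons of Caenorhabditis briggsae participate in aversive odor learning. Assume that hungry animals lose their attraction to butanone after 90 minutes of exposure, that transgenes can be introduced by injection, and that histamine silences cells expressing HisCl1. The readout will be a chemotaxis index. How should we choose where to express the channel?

Solution. The index records that learning occurred, without revealing which cells produced it. With such a measure, closing one path may change nothing because another stays open. AIA is comparable to the faulty channels or omitted IP6, and neighbouring neurons to the sap or membrane. Silencing AIA alone could therefore yield a false negative.

In C. elegans, two AIA-directed drivers leave this learning intact, probably because other neurons compensate, while a broader gcy-28d line nearly eliminates it. Whether C. briggsae behaves likewise needs testing.

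Make both restricted lines and gcy-28d::HisCl1::SL2::GFP lines, and map their expression afresh. Condition with and without butanone and histamine, starting at 1 mM and 10 mM respectively. Keep a broad line that fails to learn only on histamine. Then express sense and antisense HisCl1 RNA from a second promoter overlapping it in AIA, verifying selectivity by a matching GFP knockdown. Restored learning would implicate AIA even if every restricted line learns normally.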